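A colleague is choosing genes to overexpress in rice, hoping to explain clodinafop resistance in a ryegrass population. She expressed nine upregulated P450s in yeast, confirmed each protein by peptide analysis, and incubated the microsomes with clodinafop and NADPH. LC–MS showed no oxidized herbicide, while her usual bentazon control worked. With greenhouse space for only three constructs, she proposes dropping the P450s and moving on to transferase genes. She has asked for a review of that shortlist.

The shortlist is premature, because it depends on negatives from an assay never shown to detect clodinafop oxidation. Certain wheat CYP81s oxidize clodinafop and pinoxaden in intact yeast yet appear inactive toward both as microsomes. Whether her ryegrass enzymes behave likewise is unknown, and checking costs far less than transforming rice with the wrong genes. Confirmed protein and a working bentazon reaction do not close this gap.

She should do the following before ordering constructs.

1. Grow and induce high-density cultures of all nine strains, with the plant reductase coexpressed.
2. Treat an empty-vector strain identically. This control reveals peaks produced by the yeast or by breakdown in the medium.
3. Add a strain known to oxidize clodinafop, if one is obtainable, and test its microsomes too. Only a control on this herbicide can validate either format.
4. Incubate every culture with clodinafop for 24 hours, then pellet the cells and run the supernatants on LC–MS.
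5. Search for oxidized products above the empty-vector level, confirming them by accurate mass and fragmentation. Conversion may be too slight to show as loss of parent.
6. Restore any producer to the candidate pool. Lower a gene's priority if it stays negative where the clodinafop control succeeds, and leave it undecided if no such control exists.

She should not allocate the three places by peak height alone. Cultures provide no specific activities, and P450 expression can differ more than a hundredfold. Whether the turnover is enough to protect a plant is what the rice will test.

If the project later extends to nicosulfuron, she should start that work with NADPH-supplemented microsomes and maize CYP81A9 as the reference. With that compound, it is the intact cells that can conceal an active enzyme.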